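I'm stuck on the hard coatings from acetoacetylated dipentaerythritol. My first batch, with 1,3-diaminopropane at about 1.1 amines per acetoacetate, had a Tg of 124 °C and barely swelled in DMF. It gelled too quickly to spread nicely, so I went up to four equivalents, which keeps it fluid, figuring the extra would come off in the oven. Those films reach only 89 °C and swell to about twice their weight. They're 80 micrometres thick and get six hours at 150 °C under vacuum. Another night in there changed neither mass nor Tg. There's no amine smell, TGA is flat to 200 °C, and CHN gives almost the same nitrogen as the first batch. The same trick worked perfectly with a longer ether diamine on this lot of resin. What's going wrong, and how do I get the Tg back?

My best bet is that the excess 1,3-diaminopropane has capped your arms. At four equivalents, most diamines attach by one end, and the free end can attack its own enamine to form a six-membered cyclic aminal. That uses up an acetoacetate without crosslinking and appears to survive vacuum baking, even in thin films. Nitrogen content can still look normal. Your longer diamine can't close such a favourable ring, so it forms bridges as the excess evaporates. The mechanism is probable but unproven, so check it.

The other candidates are loops between neighbouring arms of the same core, which also lower Tg and increase swelling, and permanent cleavage by ester aminolysis.

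Two checks should help separate them:

- Overlay the IR spectra of both batches. Saturated ester near 1739 cm⁻¹ with a band near 1238 cm⁻¹ suggests aminal, while unreacted acetoacetate would also show ketone near 1714 cm⁻¹. Loops should look nearly identical, whereas cleavage should add hydroxyl and amide bands.
- If the spectra match, let a weighed offcut take up 2 to 3 wt% diamine, heat it in a pressure-rated vial at 140 °C for a few hours, then dry it as usual. Higher Tg and less swelling point to loops reopening into bridges, and give you a way to rescue these films. If it's aminal, plan on recasting.

For the next batch, return to 1.1 amines per acetoacetate, since Tg with this diamine tends to peak near there, and get your working time another way:

- Try chilling both components, mixing small portions and drawing down immediately. Use as little solvent as possible, since dilution favours loops.
- If that's still too fast, spray with the components mixed at the nozzle.
- If you can change the formulation, replace part of the diamine with isophoronediamine, which is slower and rigid enough to keep Tg high. Start with half. Save the excess trick for longer diamines.

Cure for an hour at 80 °C before going to 150 °C, and apply vacuum last, so the diamine reacts before it can escape. Check DMF swelling alongside Tg, since CHN can't tell you whether the nitrogen is in crosslinks.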